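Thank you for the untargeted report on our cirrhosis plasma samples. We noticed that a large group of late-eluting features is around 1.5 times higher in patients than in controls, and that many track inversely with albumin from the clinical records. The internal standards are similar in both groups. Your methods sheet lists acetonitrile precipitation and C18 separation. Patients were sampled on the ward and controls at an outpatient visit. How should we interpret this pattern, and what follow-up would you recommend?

We would not yet interpret this as biology, because our extraction could produce the same pattern. Many late-eluting compounds bind albumin, and acetonitrile can trap them in the protein pellet. Patients with less albumin may therefore show better recovery at the same true concentration. Similar internal standards argue against general instrument drift, but standards added at precipitation may not experience those losses.

A real difference is also plausible. Bile acids, bilirubin and free fatty acids often rise in cirrhosis, and albumin falls with severity, so statistical adjustment for albumin cannot settle this. Ward and outpatient sampling may also differ in fasting, medication and processing delay. Heparin, in particular, can raise free fatty acids.

We recommend re-extracting about ten patients and ten controls spanning the albumin range, comparing three preparations in one randomised batch: our current method, four volumes of methanol, and acetonitrile after bringing the plasma to 1% formic acid. Acidifying first can raise these signals, possibly by releasing compounds from albumin. We would also supplement a few patient aliquots to control albumin levels with fatty-acid-free albumin, including an albumin-only blank. If the difference shrinks with acid or methanol and added albumin lowers the signals with our current method, extraction is implicated. The whole cohort should then be rerun with whichever method is more reproducible and less affected by albumin.

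If the difference persists, the next step is MS/MS identification and targeted measurement with labelled standards equilibrated in the plasma, ideally using matched fasting samples. Meanwhile, please send us any records of fasting, tube type, time to centrifugation, and heparin or albumin treatment.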